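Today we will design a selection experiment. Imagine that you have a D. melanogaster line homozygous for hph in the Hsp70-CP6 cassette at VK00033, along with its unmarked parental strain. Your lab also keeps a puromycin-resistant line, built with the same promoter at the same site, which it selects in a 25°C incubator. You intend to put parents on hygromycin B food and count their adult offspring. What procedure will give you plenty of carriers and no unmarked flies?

Look at the pairing of hph with Hsp70. In exactly this kind of line, larvae need heat shock as they develop to become resistant enough for selection. Your puromycin line gets by on the promoter's leak, and so do G418 and blasticidin lines at this site. Copy their routine for hygromycin and you can kill the very flies you wanted.

Why the difference? The likeliest explanation is that the leak makes too little enzyme and heat supplies more, though the general stress response might also protect the animals.

If you were still choosing a marker, I would tell you to take nptII and use 350 µg/mL G418 without heat. You have hph, so here is what you do.

Prepare food with solvent alone and with a hygromycin B series covering at least 35 to 65 µg/mL. Don't borrow another lab's dose, because genetic backgrounds can differ by up to about twofold. Set up carriers and the parental strain separately on each food at 25°C.

Now comes the step that matters most. After 24 hours, stand the vials in a 37°C water bath for 30 minutes, then put them back at 25°C. Heat can kill flies, so let the water reach only three-quarters of the way up to help the parents survive. Do this every two days for a week. Then take out the parents and give the offspring two more weeks.

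Count the adults, comparing each dose with solvent vials that went through the same baths. That way you won't blame the drug for deaths from heat. You want the lowest dose that leaves no unmarked flies and costs you hardly any carriers.

When you move on to heterozygotes, another site or another construct, run the series both heated and unheated, and drop the heat if an unheated dose does the job. For today's line, keep your ordinary stock unheated and put every selection vial through the bath.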